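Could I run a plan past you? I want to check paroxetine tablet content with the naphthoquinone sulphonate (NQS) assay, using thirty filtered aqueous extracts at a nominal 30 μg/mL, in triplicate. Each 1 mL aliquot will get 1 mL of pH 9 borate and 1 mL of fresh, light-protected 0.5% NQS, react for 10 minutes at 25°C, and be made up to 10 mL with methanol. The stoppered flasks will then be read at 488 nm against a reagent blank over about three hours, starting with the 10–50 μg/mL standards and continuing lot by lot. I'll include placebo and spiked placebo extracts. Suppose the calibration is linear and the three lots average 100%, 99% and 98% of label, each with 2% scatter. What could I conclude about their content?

The step I would look at hardest is the wait, because the standards are read first and the lots follow in order. Fading could mimic the slight downward trend, while continued development could conceal weak tablets. However, NQS is in more than a hundredfold excess, its amine product is a fairly stable aminoquinone, and methanol dilution slows further reaction. The stoppers limit evaporation. To hide a lot at 90%, the colour would need to rise about 9%, with successive lots happening to be weaker by almost exactly the matching amount. That seems unlikely, although I could believe a drift of 1–2%. Rereading a standard and the blank at the end would measure it.

I also wonder whether methanol could precipitate borate or dissolved excipients and add haze, or whether the filter could retain drug. With such dilute extracts I expect little of either, and the placebo and spiked placebo would reveal an important background or loss, provided the spike goes in before filtration.

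Assuming those controls behave and the standards are expressed as paroxetine base, I would conclude that all three lots contain essentially their labelled amount, about 98–100%, comfortably within a typical 90–110% specification. I would not rank the lots, because differences of one or two points are practically minor and could reflect preparation or reading order.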